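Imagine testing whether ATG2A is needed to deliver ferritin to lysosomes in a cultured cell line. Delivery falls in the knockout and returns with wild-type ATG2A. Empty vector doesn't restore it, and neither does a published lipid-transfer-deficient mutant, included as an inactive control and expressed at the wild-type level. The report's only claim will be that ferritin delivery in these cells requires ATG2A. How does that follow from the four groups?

These data arise from removing a protein and then putting versions of it back. Delivery in each group reflects an ATG2A-independent background, any contribution from ATG2A, and any side effects of making or transducing the cell line. Comparing the groups separates those contributions.

First, compare the parental cells with the knockout. The fall in delivery could come from losing ATG2A, but it could also come from an off-target edit or a peculiarity of the clone.

Second, compare knockout cells given wild type with those given empty vector. They share the same editing history and handling, and differ in whether they make ATG2A. Recovery therefore ties the defect to the missing protein. To put this on a scale, calculate fractional rescue as (construct − empty vector) / (parental − empty vector), using the delivery measured in each group. Zero means no rescue, and one means full rescue.

Third, apply the same calculation to the mutant. A value near zero shows that expressing a similar amount of a defective version isn't enough, which is all that this control is meant to show.

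Fourth, ask whether any step relied on knowing why the mutant fails. That would matter if the report said that lipid transfer was the required activity. ATG2A also tethers membranes, and bench experience suggests expecting such mutants to be impaired at both jobs in vitro, so that claim would need a tethering comparison. Here the claim concerns only the protein. It rests on the knockout and the wild-type rescue, and holds whether the mutant has lost one activity or both.

No liposome assay or added qualification is called for. Plot the four groups with their replicates, describe the mutant as a loss-of-function control, and conclude that ferritin delivery in these cells requires ATG2A.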